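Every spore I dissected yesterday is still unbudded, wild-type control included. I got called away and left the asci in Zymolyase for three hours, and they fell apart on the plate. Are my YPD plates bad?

Your plates are probably fine, and the three hours in Zymolyase is the likely culprit. Spore walls are tough, but a digest that long can damage the spores, and it would hit the wild type equally. Leave the plates at 30°C for another two or three days, since stressed spores can start late. I'd redissect now anyway, because once asci fall apart you can't be sure that four spores came from the same tetrad.

Go back to the sporulation culture, which keeps for a week or two in the fridge. Pellet about 100 µl, resuspend in 50 µl of 1 M sorbitol with 0.5 mg/ml Zymolyase 20T, and incubate at 30°C. Use about a fifth as much enzyme if yours is 100T. Check at 5, 10 and 15 minutes, and stop when the ascus wall has loosened but the four spores still sit together. Gently add 200 µl of cold sorbitol and put the tube on ice, without vortexing or spinning. If you get called away again, ice will hold the digest for a few hours.

To check the YPD, streak a healthy strain on an unused corner of one of yesterday's plates and on a batch you trust. You should see budding within a few hours and growth by morning. You can also look at the original inoculum streak now, since good growth there largely clears the medium. If only the trusted batch supports growth, pour new plates, making sure the glucose goes in, as spores need it to germinate.

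If the plates pass and briefly digested wild-type spores still won't bud, suspect an old or dried-out sporulation culture and sporulate freshly grown diploids. Dissect ten or so wild-type tetrads alongside your next set. Most of those spores should be microcolonies by the next day and visible colonies in two to three days.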